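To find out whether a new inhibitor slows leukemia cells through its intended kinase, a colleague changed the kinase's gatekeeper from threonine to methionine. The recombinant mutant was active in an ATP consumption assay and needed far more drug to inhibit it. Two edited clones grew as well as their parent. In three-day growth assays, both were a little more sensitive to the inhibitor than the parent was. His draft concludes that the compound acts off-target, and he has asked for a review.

The draft follows the usual practice of computing R = EC50(mutant)/EC50(wild type) and reading absent resistance as off-target action. That assumes the edit changed only drug binding. A gatekeeper mutant can lose half its activity while cells grow normally, apparently by leaning on another kinase. If the drug also hits that backup, R is pulled down, even below one. I recommend the following work.

1. Measure phosphorylation of a separate substrate by both enzymes without drug, normalized to enzyme amount. ATP consumption cannot distinguish this from autophosphorylation. Try several substitutions and keep the resistant one nearest wild-type activity.

2. List paralogs and coexpressed kinases in the pathway, and test the inhibitors against them, taking those with small gatekeepers first.

3. Repeat the full curves on parent and independent clones. Alongside the original compound, the essential additions are a selective backup inhibitor and a second target inhibitor that the mutant resists and that spares the backup. Include an unrelated drug to reveal general sensitivity changes.

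4. Average log R across independent experiments, calculate its confidence interval, and transform back. Replicate enough to resolve a 1.5-fold shift.

5. Read the compounds together. An R clearly above one for target inhibitors alone supports on-target action. An R below one for the original and backup inhibitors, but not the other two, supports compensation. With a weakened allele, an R near one settles nothing, because another target may dominate or opposing effects may cancel.

6. If doubt remains, measure substrate phosphorylation in treated cells and see whether restoring full kinase activity removes the hypersensitivity. Unchanged backup mRNA does not exclude compensation.

Support for this mechanism is indirect and comes from one kinase, which makes that last check valuable. Finding compensation would show that his comparison is confounded, but would not establish on-target action in the parent. For now, the draft should call the mechanism unresolved.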